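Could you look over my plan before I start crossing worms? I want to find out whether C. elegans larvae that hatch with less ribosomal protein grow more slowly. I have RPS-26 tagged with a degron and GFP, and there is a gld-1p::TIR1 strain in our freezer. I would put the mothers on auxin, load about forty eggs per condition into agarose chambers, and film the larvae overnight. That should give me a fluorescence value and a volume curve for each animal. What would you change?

I would change the cross and use sun-1p::TIR1. With that driver, maternal auxin lowers RPS-26 in hatchlings and slows their early growth. A gld-1p line leaves hatchling levels unchanged even when mothers are raised on 1 mM auxin, so you could end up filming two groups with equal amounts of the protein.

The reason is unsettled. It may be that gld-1p acts distally while sun-1p continues into the early embryo, or that line may just make too little TIR1. The evidence also covers only one line per driver, under different auxin regimens, so another insertion might work.

Here is how I would run it:

1. Grow well-fed mothers at 25°C, free of auxin, until L4.
2. Transfer half to 250 µM IAA for 24 hours. Leave the others untreated. Controls must be the same strain, since ribosomal tags make worms slightly smaller.
3. Collect embryos and let them hatch in chambers without auxin.
4. Measure GFP per pixel at hatching. Confirm a drop of roughly a tenth before you interpret any growth curve. You can titrate auxin to adjust it. If there is no drop, check the auxin and the degron.
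5. Image every 10 minutes and calculate growth from about 2.5 to 6 hours after hatching. Both protein and growth largely recover during L1, so an overnight average would dilute the effect.

If you want to keep the freezer line, put it through these steps beside sun-1p, each with untreated controls, and image many fresh hatchlings plus the mothers' distal germlines. Strong distal loss with normal hatchlings points to place or timing, no loss anywhere suggests weak TIR1, and a slight distal dip fits either. Keep the line if its hatchlings are depleted. Otherwise retry at 1 mM, and drop it if they stay unchanged.

For the main experiment, set up the sun-1p cross now.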